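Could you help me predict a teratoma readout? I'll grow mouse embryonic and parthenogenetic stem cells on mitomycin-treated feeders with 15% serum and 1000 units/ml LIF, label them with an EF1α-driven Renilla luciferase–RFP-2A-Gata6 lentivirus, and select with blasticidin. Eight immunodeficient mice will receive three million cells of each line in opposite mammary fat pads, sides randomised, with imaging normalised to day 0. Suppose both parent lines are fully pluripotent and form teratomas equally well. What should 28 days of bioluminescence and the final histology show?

Teratoma imaging relies on labelled cells still being pluripotent when injected, which normally holds because the label is close to neutral. Lentiviral insertion or a luciferase-RFP fusion could alter growth, but insertion effects are diluted in a polyclonal population, and these reporters are generally tolerated. Neither is likely to prevent teratomas.

Your construct, however, also encodes Gata6. The 2A peptide yields it as a separate transcription factor, expressed constitutively from EF1α. Forced Gata6 is sufficient to convert mouse embryonic stem cells to primitive endoderm, repressing Nanog and the pluripotency network while activating Gata4 and Sox17. LIF, serum and feeders will not prevent this, and I would expect the parthenogenetic line to respond likewise. Conversion takes days, comparable to the selection period, and blasticidin removes the untransduced cells that would have stayed pluripotent. Because light output and Gata6 come from one transcript, the brightest cells are the most likely to have converted. Expect dispersed, refractile, extraembryonic endoderm-like cells to replace compact colonies before injection.

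Some weakly expressing or silenced cells might escape, and a small fraction of three million could seed a teratoma. Such a tumour would probably be delayed and dim for its size, and normalising to day 0 would not correct that mismatch.

I would therefore expect neither labelled line to show the sustained, steep rise in light and three-germ-layer histology of its parent. Most likely the signal will fall after injection and remain low or grow modestly through day 28, leaving no mass or small, matrix-rich deposits resembling parietal or yolk sac endoderm. Any true teratoma would probably come from escapers, and differences between sides would not measure parental pluripotency. To compare the parents, remake the vector without Gata6 and confirm that selected cells retain Oct4 and Nanog and lack Gata4 and Sox17 before using mice. Both lines should then give similarly rising signals and teratomas containing all three germ layers.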